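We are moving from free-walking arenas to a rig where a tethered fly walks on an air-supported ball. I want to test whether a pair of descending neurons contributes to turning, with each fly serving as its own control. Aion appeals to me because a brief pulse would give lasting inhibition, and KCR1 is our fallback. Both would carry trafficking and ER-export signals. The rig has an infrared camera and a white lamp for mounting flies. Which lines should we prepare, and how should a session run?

Build Aion at 5xUAS, and obtain a validated 20xUAS line for KCR1. Using 20xUAS for both is tempting, but with these signals Aion can impair behavior before activation. KCR1 can be tolerated at that level and is untested at 5xUAS.

Add driver-only and effector-only flies to your design. A fly compared only with itself cannot reveal a defect present throughout the session, and poor initial turning would make the neurons seem less important.

Begin by comparing turning across the retinal-fed genotypes without activating light. If the experimental flies are abnormal, suspect your mounting lamp first, because Aion integrates dim light over minutes. Shield the rig, deliver 595 nm closing light, and measure again. Reduce expression if the difference remains.

For Aion sessions, record a baseline, try about 5 seconds of 460 nm light at 8 mW/cm², and record again. Then close the channel and record recovery. Benchmark against GtACR1 under the same driver.

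The Aion advice rests on one larval neuron type, so verify it in your adults. Add UAS copies only if inhibition stays weak with enough retinal and light, and then recheck the baseline.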